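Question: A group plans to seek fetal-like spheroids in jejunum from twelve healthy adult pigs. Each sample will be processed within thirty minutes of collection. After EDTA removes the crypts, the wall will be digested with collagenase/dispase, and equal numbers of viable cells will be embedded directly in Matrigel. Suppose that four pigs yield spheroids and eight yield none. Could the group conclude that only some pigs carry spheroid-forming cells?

Model answer: Deterioration after collection is the obvious concern, but prompt processing and equal viable cell numbers make it an unlikely explanation.

The weakness is that a property of the donor is being inferred from whether freshly dissociated cells grow when encased immediately. If the plating method rarely gets such cells started, similar donors will divide into apparent positives and negatives. One suggested reason for poor starts is that resting cells are activated by spreading on a surface, which immediate encasement bypasses.

The corresponding digest from adult mouse small intestine behaves like this. Only around one animal in three gives spheroids after direct embedding, although most or all have cells capable of it. Whether pig cells do likewise is unknown. If they do, the group would undercount carriers and go looking for genetic or dietary causes of a difference made at the bench.

The conclusion therefore needs a test of the step that works in mice, which is attachment to set gel before any covering is added. Divide each pig's digest equally. Embed one half as planned. Lay the other, in liquid growth medium, on Matrigel already set at 37°C, incubate for one hour, remove the unattached material, and cover with fresh gel. Keep the media identical and score both halves on the same day. If dome-negative pigs yield spheroids after attachment, they did carry the cells, and the group should adopt that format for initial seeding.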